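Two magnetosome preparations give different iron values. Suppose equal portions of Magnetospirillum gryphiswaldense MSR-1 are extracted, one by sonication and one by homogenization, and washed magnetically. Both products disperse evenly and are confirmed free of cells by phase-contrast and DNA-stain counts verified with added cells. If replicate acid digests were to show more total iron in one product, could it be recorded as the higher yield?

What to consider. An iron ranking is unsafe when whole cells remain in the product, because the assay includes their contents along with released magnetosomes. Such cells persist after roughly 90% lysis with lysozyme and detergent, even through ten magnetic washes and a 60% sucrose cushion. In that situation, they must be shown to be too few to explain the difference.

What applies here. Both preparations are washed and confirmed free of cells, with verified counts and no clumps to conceal anything. No cells remain to add iron, so total iron is a suitable measure of yield. It does not matter whether a few cells escaped the initial disruption, since the assay sees only the final product.

What to do. Subtract the reagent blank, allow for dilution and final volume, and express iron per gram of starting cells. Judge the difference against replicate scatter as you normally would. Neither a lysis correction nor another extraction is needed. Record the preparation with reproducibly more iron as the higher yield.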